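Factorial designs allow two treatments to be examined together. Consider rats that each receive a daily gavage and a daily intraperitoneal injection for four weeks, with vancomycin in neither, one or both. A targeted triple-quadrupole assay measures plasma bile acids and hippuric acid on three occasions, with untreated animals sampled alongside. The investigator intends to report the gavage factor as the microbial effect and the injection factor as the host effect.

A factorial design separates routes, but both routes may act on the same bacteria. Prolonged intraperitoneal vancomycin can reduce circulating secondary bile acids and hippuric acid despite its predominantly urinary excretion. The injection factor may therefore contain a microbial component, and an interaction may simply mean that gavage left little to suppress.

Before naming the factors, analyze the four combinations separately. Transform concentrations to log10 ratios against the concurrent untreated median, fit group and day as fixed effects with animal as random, and contrast each drug group with the double-vehicle group. Cluster the t-values of responsive analytes. When injection alone resembles the gavaged groups and persistently lowers several secondary bile acids, report route effects and drop the label "host".

The markers carry unequal weight. Elevated taurine-conjugated primary bile acids suggest intestinal exposure, though normal levels cannot exclude it. Reduced hippuric acid is less selective and calls for a check on renal injury.

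These expectations rest on limited data, and the path into the gut is unconfirmed. Verify exposure through fecal drug and community analysis in every group.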